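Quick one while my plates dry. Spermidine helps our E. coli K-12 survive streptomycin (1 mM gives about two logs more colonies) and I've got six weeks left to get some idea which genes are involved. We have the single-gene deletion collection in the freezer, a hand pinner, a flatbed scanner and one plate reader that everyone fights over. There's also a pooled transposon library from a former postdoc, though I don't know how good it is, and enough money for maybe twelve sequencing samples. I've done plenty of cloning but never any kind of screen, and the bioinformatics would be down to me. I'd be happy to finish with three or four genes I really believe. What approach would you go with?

I'd pin the deletion collection. It needs no sequencing analysis and hands you the mutants, whereas an untested transposon library could swallow your six weeks.

Spend week one finding conditions with the parent, since pinned spots can hide a survival difference. Try twofold streptomycin steps from about 1 to 32 µg/ml, with and without 1 mM spermidine, and choose a dose where only the protected spots grow. Check the medium's pH after adding spermidine, because pH strongly affects streptomycin.

In weeks two and three, pin in duplicate onto plain agar, spermidine, streptomycin and both. At 384 density, that's roughly a dozen plates per condition per replicate. Scan them, measure colonies with gitter or a similar tool, and normalise to plate medians, correcting for edges. You want mutants that grow well on spermidine alone but poorly on the combination.

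Use week four to retest the best thirty by spot dilution at several streptomycin doses, which separates lost protection from plain streptomycin sensitivity. Then confirm your favourites by PCR, complement them and repeat your original survival assay. Before calling any of those genes required, try 0.25, 0.5 and 2 mM spermidine too, each with a streptomycin-free control, in case the deletion has only changed how much is needed.

If pinning won't show the effect in week one, switch to the transposon pool, with the same four conditions in triplicate and analysis in TRANSIT. Either way, test the potABCD uptake mutants now.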